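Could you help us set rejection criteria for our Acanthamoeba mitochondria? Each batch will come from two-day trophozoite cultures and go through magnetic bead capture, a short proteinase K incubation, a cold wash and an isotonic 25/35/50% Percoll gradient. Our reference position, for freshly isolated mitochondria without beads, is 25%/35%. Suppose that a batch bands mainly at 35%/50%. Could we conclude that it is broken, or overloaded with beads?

Your batches and your reference differ in whether their surfaces have been digested, and that affects what the comparison means. A reference position belongs to the particle plus anything attached to it. Where the attachments are buoyant, the accepted position partly reflects contamination, and a sound particle that loses them will look abnormally heavy.

Here the attachments are probably light membranes from other organelles, held on by proteins that the enzyme cuts. That explanation hasn't been tested directly, but it shows how your rule could reject perfectly good batches.

Neither conclusion would follow. Brief proteinase K treatment takes bead-purified Acanthamoeba mitochondria down to 35%/50% with both membranes intact. The beads don't account for it, because undigested mitochondria stop at 25%/35% whether or not beads were used. Nor does the lower position certify that a particular batch is clean or undamaged.

Base your criteria on direct measurements. Run an undigested portion of each batch alongside, collect both interfaces separately, dilute each 2 mL fraction with 12 mL of isotonic buffer, and pellet at 15,000 g for 10 minutes. Compare mitochondrial and contaminant markers. Then use electron micrographs to inspect both membranes, and score purity as mitochondrial area divided by the area of all cellular material.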